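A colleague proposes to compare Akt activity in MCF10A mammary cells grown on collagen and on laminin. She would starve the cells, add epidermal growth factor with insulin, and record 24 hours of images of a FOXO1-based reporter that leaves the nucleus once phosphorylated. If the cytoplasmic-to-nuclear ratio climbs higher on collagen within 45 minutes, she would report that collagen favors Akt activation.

Measuring the first climb is the natural choice, but it would not support her claim. For about an hour after starved MCF10A cells receive these two factors, the reporter's movement is not specific to Akt. Afterward it does reflect Akt.

On each coating, she should add wells pretreated for 30 minutes with vehicle or a dose series of one of two Akt inhibitors, MK2206 and ipatasertib. She should then drop at least the first hour and compare per-cell median ratios in a window where each drug suppresses the response, such as hours 9–24.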